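Does passing a test mean that the machinery is intact? In worms, detergent removes the nucleus's lamin lining once meiosis loosens it. Certain phosphorylation mutants pass that test, yet cannot properly shift lamin away from the rim. The phosphorylation they retain may be sufficient for one task only.

Or take bacteria that die unless a transporter flips sugar building blocks across their membrane. A poor substitute can keep an engineered strain alive but fail at natural pathway expression, possibly having scraped over a lower bar. Each test gives partial function full marks.

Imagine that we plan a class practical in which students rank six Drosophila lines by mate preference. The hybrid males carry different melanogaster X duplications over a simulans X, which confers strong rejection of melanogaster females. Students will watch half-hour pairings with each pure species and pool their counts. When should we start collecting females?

Our calendar assumes that an all-out response will reveal degrees of change, but partial strength may be enough to produce it. Just as weak transport keeps a bacterium alive, diminished aversion keeps a male away, probably because melanogaster females offer several reasons to refuse. The class could record only zeros with them and conclude that no duplication shifts preference.

So we must begin a generation early and breed F1 females, which these males court occasionally. Confine melanogaster virgins a few hours old with twice as many week-old simulans males, and collect simulans virgins as the hybrid daughters emerge. Give each line equal numbers of both targets. Since duplication carriers are much less eager suitors than duplication-free males, have students rank lines by each one's own F1-minus-simulans difference.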